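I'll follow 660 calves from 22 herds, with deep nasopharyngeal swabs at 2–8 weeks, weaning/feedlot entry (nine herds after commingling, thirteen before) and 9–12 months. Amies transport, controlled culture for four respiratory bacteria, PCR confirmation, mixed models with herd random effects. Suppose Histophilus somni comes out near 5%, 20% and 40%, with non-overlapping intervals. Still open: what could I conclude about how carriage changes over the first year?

Let's turn the percentages into calves: about 33, 132 and 264 positives. With 30 calves per herd and an illustrative within-herd correlation of 0.1, we have roughly 170 independent observations per visit, ample for differences this large.

Could detection alone produce the rise? Histophilus somni is fragile in transport and easily overgrown, so culture will miss some carriers. But if true carriage stayed at 40% or more, we would need recovery to be eight times worse in young calves, at most about 12%. With consistent transport and culture, that is unlikely. Even a twofold improvement in recovery leaves a fourfold rise. PCR confirms the isolates, although it cannot recover missed carriers.

Could commingling explain it? About 270 calves are sampled after mixing and 390 before. If the unmixed calves stayed at 5%, the mixed ones would need about 42% to give 20% overall. That is conceivable after weeks together but unlikely after a day or two, so we should compare those groups at the middle visit. It could change when we think the rise occurs, but leaves the first-to-last comparison intact.

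We can conclude that culture-detectable carriage rises substantially over the first year in these herds, from uncommon in young calves to about one in five at weaning and two in five at 9 to 12 months. That describes calves under this management, where age, season and mixing change together. Three swabs cannot tell us whether individuals stay colonised or whether prevalence peaks between visits.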